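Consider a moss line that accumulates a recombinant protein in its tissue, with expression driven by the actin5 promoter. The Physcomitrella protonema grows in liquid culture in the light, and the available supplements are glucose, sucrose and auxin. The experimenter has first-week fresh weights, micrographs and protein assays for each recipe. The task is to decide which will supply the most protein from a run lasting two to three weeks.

Most people would try sugar first, expecting more tissue and welcoming the fast-growing caulonema. To see why that fails, write the yield on day t as Y(t) = c(t) × M(t), where c is product per gram and M is harvested fresh weight.

Dividing by an unsupplemented control gives:

Relative yield = relative content × relative mass.

At 1%, either sugar can reduce relative content to a tenth or less within three weeks. Breaking even would then take at least ten times the tissue, yet glucose may add essentially none. Relative content also changes with time. With sucrose it can still be near one after a week, so early data cannot stand in for harvest data.

Nor can micrographs supply c, because auxin induces caulonema too and can raise content severalfold.

It follows that you should omit sugar, compare 0 and 10 µM 1-naphthaleneacetic acid in at least triplicate, measure both factors through harvest, and maximise Y. Support for the sugar effect is narrow, so other doses or promoters need their own full-length, sugar-free controls.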